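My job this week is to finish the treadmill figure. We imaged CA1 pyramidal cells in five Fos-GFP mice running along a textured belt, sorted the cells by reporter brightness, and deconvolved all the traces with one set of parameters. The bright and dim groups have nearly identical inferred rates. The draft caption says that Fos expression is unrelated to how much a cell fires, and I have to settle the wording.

I should rewrite the caption: "Inferred rates were similar, but Fos-high cells may fire more, or in a different pattern." In slices, Fos-induced CA1 cells produce less calcium signal per spike than their neighbours, despite similar kinetics and intrinsic electrical properties. Our single parameter set therefore probably misses more of their spikes. Support for this is limited to slices. To check our preparation, I would image patched cells during counted spikes and, if responses are roughly linear, divide our high-to-low ratio of integrated signal per second by the high-to-low ratio per spike.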